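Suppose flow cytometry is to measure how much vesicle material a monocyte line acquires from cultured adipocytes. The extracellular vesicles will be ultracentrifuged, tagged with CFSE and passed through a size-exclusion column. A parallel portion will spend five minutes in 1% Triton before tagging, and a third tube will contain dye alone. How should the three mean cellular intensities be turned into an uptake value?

Ordinarily one subtracts Triton from untreated, which assumes the detergent eliminates the signal. Yet ultracentrifuged 231-Br vesicles so treated still light cells without clear loss, and adipocyte vesicles conceivably will.

Write untreated intensity as B + S and Triton intensity as B + R, where B is dye-only background and R is residual signal. Their difference, S − R, equals S only when R vanishes.

So compare matched eluates by particle counting, fluorescence and electron microscopy, then on cells at equal volumes. If R persists, try harsher, longer lysis and remeasure, as it may persist again. Subtract Triton only at R ≈ 0; otherwise report S as cell-associated CFSE-labeled material.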